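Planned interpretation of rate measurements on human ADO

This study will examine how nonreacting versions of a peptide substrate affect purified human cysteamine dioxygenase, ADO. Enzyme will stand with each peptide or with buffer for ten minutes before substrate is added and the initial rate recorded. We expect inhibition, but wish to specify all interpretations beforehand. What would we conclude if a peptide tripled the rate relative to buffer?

A tripling would be recorded as enhancement under that protocol and would trigger further assays. Severalfold increases occur when Arabidopsis PCO4 is held with mimics of its substrate RAP2.12, and are much smaller or absent when mimic and substrate are introduced together. We cannot assume that ADO shares this behavior, but our buffer comparison alone could not exclude it.

We would repeat the assay with peptide given beforehand and with peptide given alongside substrate, in one session, expressing each rate relative to its own buffer control. Equal ratios would mean that order is irrelevant for that peptide. Unrelated peptides at the same concentration would show how much of the rise is nonspecific.

We would also measure ADO immediately upon dilution, with and without peptide. A preincubated rate exceeding both fresh rates and the held control would support real activation. One that only approached fresh enzyme, while the held control declined, would be adequately explained by protection. In that event we will correct the holding conditions and repeat the measurements before classifying the peptide.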